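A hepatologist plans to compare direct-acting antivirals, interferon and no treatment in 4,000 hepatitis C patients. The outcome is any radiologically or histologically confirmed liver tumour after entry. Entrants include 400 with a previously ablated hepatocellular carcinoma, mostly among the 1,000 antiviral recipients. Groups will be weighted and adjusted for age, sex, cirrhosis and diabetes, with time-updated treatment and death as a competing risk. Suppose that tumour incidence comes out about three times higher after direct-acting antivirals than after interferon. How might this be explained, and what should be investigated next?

The outcome counts recurrences together with first tumours, and their rates differ enormously. After ablation, hepatocellular carcinoma recurs in roughly 20% of patients a year, whereas first tumours arise in roughly 1–2% a year in a mixed hepatitis C cohort.

Suppose 300 of the 400 previously treated cancer patients received antivirals. They would form 30% of that group, giving an overall rate of roughly 7% a year. If the other 100 were spread among the remaining 3,000 patients, the rate there would be roughly 2%. That is about a threefold difference with no drug effect. Adjusting for age, sex, cirrhosis and diabetes cannot remove it, because none of these captures previous cancer, and neither time-updating nor competing-risk modelling addresses it.

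The excess is therefore most plausibly explained by recurrences concentrated among antiviral recipients. She should next analyse first tumours in the 3,600 patients without previous cancer, and recurrences separately in the 400, accounting for tumour stage and time since ablation. Only an excess persisting within those groups would suggest drug harm.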